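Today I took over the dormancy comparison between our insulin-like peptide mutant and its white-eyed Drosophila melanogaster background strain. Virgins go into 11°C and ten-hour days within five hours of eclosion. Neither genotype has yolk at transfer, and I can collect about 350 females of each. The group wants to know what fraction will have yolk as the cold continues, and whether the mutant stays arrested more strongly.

Most people would dissect everything after one long exposure, assuming arrest only deepens. That would confuse entering arrest with maintaining it. My working expectation is yolk in around half of females during weeks one and two, a minimum near week three, and a spontaneous return to around half by weeks six to nine. Those estimates have a narrow basis, and a white-eyed background may dip only to about four in ten, so I must locate our own minimum.

I will assign four independent vials of ten per genotype to weeks 0, 1, 2, 3, 4, 6 and 9. One chamber at stage 8 or beyond makes a female positive, and I will log the highest stage and any degeneration. Each fraction p of n females gets a standard error of sqrt(p(1−p)/n), with vial values shown too.

Spare flies will provide yolky controls after a week at 25°C and a rewarming check at week three. If the mutant stays low while its own background climbs, that supports stronger maintenance.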